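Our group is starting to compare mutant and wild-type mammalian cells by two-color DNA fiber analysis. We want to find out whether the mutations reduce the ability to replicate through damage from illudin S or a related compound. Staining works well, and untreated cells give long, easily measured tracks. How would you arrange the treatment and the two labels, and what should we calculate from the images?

Build in a delay, even though it separates the tracks. Replication can keep deteriorating for hours after illudin S is removed, so labeling promptly may make defective mutants seem healthy.

Give CldU for half an hour beforehand, rinse, and treat for an hour. Rinse again, allow roughly three drug-free hours, then give IdU for half an hour. Calculate the ratio of median lengths, IdU over CldU, without pairing tracks, and process vehicle controls identically. Three hours is only a starting point, so compare it with zero and one using a tolerance-deficient line.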